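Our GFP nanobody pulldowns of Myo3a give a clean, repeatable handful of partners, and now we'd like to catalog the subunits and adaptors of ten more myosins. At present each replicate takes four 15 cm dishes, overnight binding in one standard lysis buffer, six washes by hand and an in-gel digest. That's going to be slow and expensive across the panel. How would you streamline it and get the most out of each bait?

I'd move to one dish per replicate, a one-hour binding on magnetic nanobody beads, three quick washes and an on-bead digest. Nanobody capture is fast, while overnight incubation and long washing lose exchanging partners, so your clean handful may be just the tightest binders. Pilot this on Myo3a with one 15 cm and one 10 cm dish, and take the smallest input that recovers your known partners.

Lyse in 0.5 to 1 mL, bind to 10 to 20 µL of slurry at 4 °C, and wash in a deep-well plate on a magnet. Make the last two washes detergent-free and move the beads to fresh wells for the final one. Reduce, alkylate, digest overnight with about 0.5 µg trypsin, and run each sample as a single injection, using DIA if your facility offers it.

Spend the savings on extraction conditions, since no single buffer suits every myosin complex. Screen perhaps six to twelve on Myo3a and two dissimilar baits, varying salt (100, 300 and 500 mM), detergent (NP-40, CHAPS or digitonin) and 5 mM MgATP, then take the best two or three across the panel. ATP releases motors from actin, improving recovery and reducing passengers on filaments. Keep 1 mM EGTA in your default buffer, but also run each bait with 1 mM CaCl2 in its place, as calcium dislodges calmodulin from some myosins and helps retain it on others. GFP fluorescence in the lysate, pellet and unbound fraction gives a cheap check before paying for mass spec.

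Run three biological replicates with GFP-only controls in each buffer, and score enrichment with SAINT or limma. Shorter washes raise background, but quantitative comparison handles that. The other myosins are useful specificity controls, though shared light chains should be judged against GFP alone or a bait lacking its IQ motifs. Calmodulin can wash off even when it normally fills most IQ sites, so for motors you go on to purify, add back 0 to 10 µM in a gliding assay with EGTA. Faster gliding suggests vacant sites.

For baits that yield little, try a tail-only construct or a cell type that normally expresses that myosin. TurboID is the better fallback for adaptors that don't survive lysis.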